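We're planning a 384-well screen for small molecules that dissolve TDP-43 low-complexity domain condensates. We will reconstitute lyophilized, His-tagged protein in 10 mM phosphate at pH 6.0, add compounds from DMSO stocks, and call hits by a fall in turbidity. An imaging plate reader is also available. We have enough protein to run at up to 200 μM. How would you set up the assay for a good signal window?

Most people would load as much protein as they could afford, expecting the cloudiest controls. With your preparation, that backfires. At 200 μM, turbidity is about as low as at 20 μM, and diluting to 100 μM makes the sample cloudier within a couple of minutes. Yet 100 μM is also a poor choice for screening liquid condensates, because its droplets are submicrometer and do not fuse. At 40 μM they reach a few micrometers and do fuse.

1. Set the baseline by imaging, which matters more than anything else here. Prepare 40 μM protein, wait 5 min at 25 °C, and check size and fusion. Repeat in your assay plate with the final DMSO concentration.
2. If wells look clear or contain only specks, image a twofold dilution before increasing the protein.
3. If the turbidity window is narrow despite good droplets, use imaged droplet area as your readout.
4. Should you require 100 μM, include yeast RNA at a final 20 ng/μL. Fusing droplets appear within minutes, although aggregation is not postponed and your hits will be against protein–RNA condensates.
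5. For a concentrated assay without RNA, it is worth checking pH, since acid left from purification might shift it. Compare the sample with a fusing 40 μM one using a microelectrode. If they differ, remake it to match and image both at equal age. If fusion returns, keep that concentration and control the pH. If fusion fails at matched pH, make fresh samples in twofold steps downward and take the best-fusing one.
6. Include vehicle controls, buffer blanks and compound-only wells, and read every well at the same time after mixing.
7. Image each hit, since a clearer well does not by itself show that the condensates dissolved.

Build the pilot plate at 40 μM without RNA, and advance only compounds whose images confirm droplet loss.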